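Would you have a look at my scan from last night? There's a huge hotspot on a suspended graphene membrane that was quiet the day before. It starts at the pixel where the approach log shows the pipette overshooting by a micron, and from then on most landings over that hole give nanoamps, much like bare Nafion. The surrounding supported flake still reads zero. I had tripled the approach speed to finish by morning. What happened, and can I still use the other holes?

You almost certainly punctured the membrane with the pipette. The hotspot begins at the overshoot, and nanoamp currents mean the droplet is now reaching the Nafion through a tear. Tripling the approach speed is the likely cause, since the tip travels three times as far while the feedback responds. That hole is lost, though its pixels from before the crash are still usable.

The other holes are probably fine, as the zero on the supported flake suggests local damage. Data taken after the crash need more care, because the tip may have chipped or picked up polymer. Here is what I'd do:

1. Check the whole approach log for other overshoots, and exclude any hole whose current jumps after one and stays high.
2. Compare landing transients and any bare Nafion readings before and after the crash. A lasting change suggests an altered tip, so those later areas need rescanning.
3. Fit a fresh pipette and return to the original speed. Set the contact threshold as low as the noise safely allows, and check that heavy filtering isn't delaying detection.
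4. Land on supported graphene first, then remap a previously measured hole. If both match their earlier readings, carry on. If several holes now read like bare Nafion, check for a spreading tear by AFM or SEM, and move to distant holes or a new device. Leave SEM until last, because the beam damages Nafion.

To finish overnight, keep the final approach slow and save time by skipping most of the support, using a coarser grid, or shortening the retraction while making sure the meniscus still detaches. If your software allows it, set a travel limit just beyond the expected surface height, allowing for tilt and membrane sag, so that a missed contact aborts the landing.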